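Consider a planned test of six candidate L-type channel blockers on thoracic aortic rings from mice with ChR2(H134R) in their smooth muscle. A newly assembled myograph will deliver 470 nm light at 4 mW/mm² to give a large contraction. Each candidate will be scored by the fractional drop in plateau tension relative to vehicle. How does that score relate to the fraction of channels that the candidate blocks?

The detail that matters is 4 mW/mm², an intensity at which such rings contract almost fully despite L-type block.

To see what this does to the score, let L(I) be the calcium supplied through L-type channels at irradiance I, and let B(I) be the supply that survives their block. The surviving contraction needs external calcium. Entry through ChR2 is the probable route, but the argument does not require it.

Assume, as a simplification, that the supplies add and that plateau tension is a saturating function F of their sum. A drug blocking a fraction b of the channels gives

T(b) = F[(1 − b)L + B].

Its score is 1 − T(b)/T(0), so even a perfect blocker scores only 1 − F(B)/F(L + B). When B alone produces nearly full force, that limit approaches zero, and all six candidates could look inactive.

Taking nifedipine to represent b = 1 makes the limit measurable:

Blocked fraction = 1 − T(nifedipine)/T(control).

First verify that 1 µM nifedipine nearly eliminates KCl contraction. Then give matched rings, with and without it, seven-minute exposures spanning about 0.02 to 7 mW/mm², measured at the tissue and sampled densely below 0.2. The ceiling is the highest intensity with essentially complete block, initially defined as 0.95.

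Expect a ceiling near 0.1 mW/mm², the value for aorta from one H134R line. Working higher requires stable intracellular pH as well as block, because minutes of such light alkalinize isolated aortic cells. Controls without ChR2 expose neither problem.

Even in dim light, the score need not equal b, since F need not be linear and drugs acting on other channels also lower tension. Hits therefore need calcium current recordings, and every candidate needs a check for stability in blue light.

Plan the six tests on fresh rings at 0.05 mW/mm² beside a 1 µM nifedipine control, accepting about a third of maximal force.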